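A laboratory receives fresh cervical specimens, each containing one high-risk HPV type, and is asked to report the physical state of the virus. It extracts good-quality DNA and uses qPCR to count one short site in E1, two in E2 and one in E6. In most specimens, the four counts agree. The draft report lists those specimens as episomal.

**1. Does agreement among the counts justify the report?**

No. A target loses signal only if a break or deletion interrupts it. A few short sites leave most of the genome unexamined, including the stretches between them and both late genes. The laboratory has shown only that no disruption was detected at those sites.

**2. What should it measure instead?**

It should cover E1, E2, E4/E5, L2 and L1 as continuously as possible, using five genotype-specific hydrolysis-probe assays with 1–2 kb products. The usually retained E6/E7 region supplies a reference of comparable size. Each reaction needs a prolonged extension step, a separate standard curve and an efficiency check. Fixed or degraded DNA is unsuitable.

**3. How do the counts become a classification?**

Divide all five by E6/E7 and use the minimum, because one break may affect just one amplicon. Starting thresholds, to be checked with intact controls, are under 0.1 for integrated, 0.1–0.9 for mixed and over 0.9 for presumed episomal. The word "presumed" matters because abundant episomes or complete tandem copies can conceal integration.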